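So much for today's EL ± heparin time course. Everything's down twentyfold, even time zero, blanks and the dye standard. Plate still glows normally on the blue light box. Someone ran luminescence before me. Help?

It's almost certainly the reader setup, since the dye standard dropped too and the plate still glows. Check these in order, rereading the standard each time:

- The luminescence user may have swapped the filter cube or mirror, or left an attenuator or aperture in place. Restore your optics, about 485/520 nm for a green dye.
- The gain may have changed. Compare it with your last good file and re-enter that value.
- The read position may be off. Select top reading and reset the plate type and focal height.

If it stays low, restart and try another reader, as the lamp may be failing.

Keep today's data, because the ± heparin comparison may survive if rates are clearly above noise. Rereading only recovers the time points if the reactions were stopped.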